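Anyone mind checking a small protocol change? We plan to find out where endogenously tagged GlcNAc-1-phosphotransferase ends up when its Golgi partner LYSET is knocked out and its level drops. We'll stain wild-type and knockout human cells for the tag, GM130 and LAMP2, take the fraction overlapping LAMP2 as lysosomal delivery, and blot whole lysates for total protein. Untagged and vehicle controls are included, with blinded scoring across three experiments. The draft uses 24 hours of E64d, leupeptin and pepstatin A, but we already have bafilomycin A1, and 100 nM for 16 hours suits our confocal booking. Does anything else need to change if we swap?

The inhibitor's job here is to preserve whatever enzyme reaches lysosomes without changing how much gets sent there. E64d, leupeptin and pepstatin A act on the proteases directly and leave organelle pH largely intact. Bafilomycin also suppresses degradation, but it does so by blocking the V-ATPase, which acidifies endosomes and the Golgi as well as lysosomes.

That difference bears directly on the readout. Retention and recycling of Golgi residents depend partly on luminal pH, so 16 hours of bafilomycin could displace the phosphotransferase even in wild-type cells. It can also slow transport through endosomes, leaving enzyme in the knockout stranded before it reaches a LAMP2 compartment. The overlap could therefore rise or fall for reasons unrelated to where the protein normally goes without LYSET. I can't assume the distortion would cancel between genotypes, since their retention machinery is exactly what differs.

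Would the existing controls sort that out? Untagged cells establish staining specificity, and blinding prevents scoring bias, but neither addresses rerouting. Vehicle would show that the drug changed something, yet new lysosomal signal is expected both from successful protection and from drug-induced mislocalization. GM130 could reveal gross Golgi disruption while looking normal despite altered sorting. Recovery on the whole-lysate blot would support acid-dependent turnover without showing where the protein would otherwise have gone.

The shorter exposure worries me less, since 16 hours could well allow visible accumulation. The cocktail has its own limitations, including slow pepstatin uptake and some lysosomal swelling, but the long incubation helps with the former, and treated wild-type cells provide a reference for the latter. Neither interferes so directly with the sorting step under study. Making bafilomycin interpretable would mean running the cocktail alongside it anyway, which removes the convenience.

I would keep the original three inhibitors for 24 hours and start treatment eight hours earlier to meet the booking. If that hour is awkward, fix the cells when treatment ends and hold the coverslips in the refrigerator until the confocal is free.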